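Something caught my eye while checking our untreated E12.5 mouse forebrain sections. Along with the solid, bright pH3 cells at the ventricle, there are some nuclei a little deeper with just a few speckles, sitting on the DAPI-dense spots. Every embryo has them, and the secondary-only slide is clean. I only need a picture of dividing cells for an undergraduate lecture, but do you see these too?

Yes, that's a normal pattern, and those are almost certainly cells in late G2. Histone H3 phosphorylation begins at the heterochromatin around centromeres, which forms the DAPI-dense spots in mouse nuclei, then spreads along the chromosomes as they condense. The nuclei sit a little deeper because they are still travelling towards the ventricle to divide.

For the lecture, choose a field with both patterns, show it merged with DAPI, and point out two things:

- Speckled nuclei belong to cells preparing to divide.
- Solid, bright cells at the surface are in mitosis.

Expose for the bright cells so their chromosome shapes stay visible, and you'll have a nice illustration of interkinetic nuclear migration too.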